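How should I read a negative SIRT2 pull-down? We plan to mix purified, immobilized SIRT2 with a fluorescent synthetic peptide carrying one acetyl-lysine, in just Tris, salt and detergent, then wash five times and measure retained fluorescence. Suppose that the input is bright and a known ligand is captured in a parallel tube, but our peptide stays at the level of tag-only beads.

Best answer: Misfolded bait is most people's first thought, and capture of the known ligand argues against it.

With an enzyme on the beads, the next question is whether its prey could have become product, which is often held less firmly. Proteins from cells probably lose acyl groups to resident sirtuins before harvest, so a good input can accompany a misleading blank.

That requires an opportunity for deacylation, and your peptide never has one. It is made with the acetyl group attached, never enters a cell, and meets SIRT2 without the NAD⁺ needed for catalysis.

Take the result at face value. Run the assay as planned, and report that this acetylated peptide does not bind SIRT2 stably enough to survive your washes.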